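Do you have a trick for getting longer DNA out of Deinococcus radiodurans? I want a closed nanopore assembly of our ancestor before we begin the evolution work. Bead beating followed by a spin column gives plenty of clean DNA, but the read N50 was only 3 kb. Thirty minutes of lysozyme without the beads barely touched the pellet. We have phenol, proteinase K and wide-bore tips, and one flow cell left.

Wash the cells in ethanol before the lysozyme. It disrupts the outer envelope that keeps the enzyme from the peptidoglycan, so you can skip both beads and column.

Pellet 5 to 10 mL of late exponential culture, resuspend in 95% ethanol for 10 minutes, spin and drain well. Rinse in TE, then resuspend in 1 mL TE with 5 to 10 mg/mL fresh lysozyme and 100 µg/mL RNase A for an hour at 37°C. Test a drop with SDS, which should turn it stringy. If it doesn't, digest longer or try a wash in butanol-saturated buffer on fresh cells.

Add SDS to 1% and proteinase K to 200 µg/mL, and hold at 55°C for two hours. Extract by gentle inversion with pH 8 phenol/chloroform, then twice with chloroform. Add a tenth volume of 3 M sodium acetate and two volumes of ethanol, spool, rinse in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips from lysis onward.

Before committing the flow cell, look for DNA mostly above 30 kb, A260/280 near 1.8 and A260/230 around 2. A read N50 of 15 to 20 kb at 50-fold coverage should close both chromosomes and both plasmids if yours is R1. If a short smear remains, size-select before making the library.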